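One thick blood vessel, glowing in an image of skin, can emerge from tracing software as a whole mesh. Trained on chick membranes and eye photographs, the program possibly misreads unfamiliar widths and textures. Branch counts soar while total length looks reassuring. A tool tuned on one subject can impose that subject's features on another.

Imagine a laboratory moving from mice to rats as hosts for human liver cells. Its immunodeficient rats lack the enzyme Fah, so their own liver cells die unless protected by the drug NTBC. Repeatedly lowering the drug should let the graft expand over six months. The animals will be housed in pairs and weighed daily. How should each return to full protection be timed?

Experience can be a training set too, drawing expectations toward the familiar case. The mouse habit is to wait for weight loss, which probably presumes a mouse's slow decline. Unprotected rats survive only about ten days, against a month or two for mice. Like the plausible vessel length, a steady weight can conceal serious trouble, and rescue tends to come too late.

Because weight is an unreliable guide to these rats' liver damage, use a calendar, even with reduced dosing. From a week before transplantation, repeat 7 days of 0.2 mg/L NTBC in drinking water and 4 days of 5 mg/L. Rescue ailing animals sooner, but never later: nine-day stretches can kill about half.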